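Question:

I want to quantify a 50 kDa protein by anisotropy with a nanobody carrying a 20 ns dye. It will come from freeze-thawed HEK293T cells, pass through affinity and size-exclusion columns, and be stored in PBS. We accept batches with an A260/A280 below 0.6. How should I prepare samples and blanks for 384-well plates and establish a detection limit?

Best answer: Whenever a signal is read as binding, ask whether the samples carry something else that raises it, since that would be counted as target. Crude freeze-thaw lysate does. Its DNA and RNA remain after spinning and may slow the probe, so it needs nuclease before anyone sets a limit.

That requires appreciable nucleic acid in the well, though. Your protein is purified, and a ratio below 0.6 indicates very little, so digestion has nothing useful to do.

Dilute samples and standards in the same PBS, use probe in PBS as the blank, and keep the calibration below saturation. Take 3.3 times the standard deviation of the blanks and divide by the slope.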